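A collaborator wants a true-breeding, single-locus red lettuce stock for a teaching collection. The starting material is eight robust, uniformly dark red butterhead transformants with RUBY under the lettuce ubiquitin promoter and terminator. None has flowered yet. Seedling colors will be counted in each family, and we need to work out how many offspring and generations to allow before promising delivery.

Every seedling counted requires a working egg and working pollen, so the calculation begins with fertilization.

1. Establish the supply. Dark red RUBY lettuce can accept wild-type pollen while its own yellow pollen apparently fails. Selfing therefore supplies about 0–50 seeds, against the usual thousand, and relying on it risks having no family to count.

2. Replace the failing gamete. Grow staggered wild-type donors, apply their pollen from the first flower onward, tag the heads and harvest in about two weeks. Let the remaining heads self. Keep all eight lines, since even crosses give only tens of seeds.

3. Derive the ratios. A gamete misses all k unlinked insertions with probability (1/2)^k. A cross involves one such gamete, so the pigmented fraction is 1 − (1/2)^k. Selfing involves two, giving 1 − (1/4)^k if transmission is normal. The two seed lots must therefore stay separate.

4. Size the locus test. Among 48 cross progeny, one locus predicts 24 carriers and two predict 36, with standard deviations of about 3.5 and 3. Thus 40–50 seedlings suffice. Include pink ones as carriers, list patchy ones separately as probable silencing, and genotype greens if they are too common.

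5. Find candidates. Crossing to wild type gives no homozygotes. For one harmless insertion, a third of selfed carriers are homozygous, so n red offspring include none with probability (2/3)^n. Eight bring that below 5%.

6. Test their progeny. A hemizygote crossed to wild type gives m carriers in a row with probability (1/2)^m, which is below 1% at seven. Candidates may themselves need donor pollen.

Confirmation thus takes at least two generations and may never come, because recovery of homozygotes with this cassette is unestablished. The fertility evidence is also limited, so check each line's seed set. Promise a hemizygous stock maintained by crossing, or offer paler lines made with a weaker cassette.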